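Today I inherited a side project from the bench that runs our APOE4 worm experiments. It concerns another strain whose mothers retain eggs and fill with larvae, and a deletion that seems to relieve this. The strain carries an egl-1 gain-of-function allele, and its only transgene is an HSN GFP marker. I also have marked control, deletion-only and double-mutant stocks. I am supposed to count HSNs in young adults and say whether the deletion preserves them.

My first question is whether a cell count could miss the damage. It can in young APOE4 adults, where neurons may remain present while their proximal axons develop kinks and hooks. For that job I would sterilize the animals, score axon paths on day 3, and keep cell loss as a separate measure.

This strain, though, has an egl-1 gain-of-function allele. Such alleles make hermaphrodite HSNs undergo programmed death in the embryo, long before they would extend axons. Egg laying fails because the cells are gone, and there is no APOE4 acting on surviving adult neurons. Counting cells answers the question directly, so I will do it as requested.

First, I will grow all four stocks at the same temperature, pick L4 animals, and examine them early the next day, before larvae begin hatching inside. I need neither FUdR nor three days of aging.

Second, I will have the slides coded and focus through both sides of each worm, recording zero, one or two HSNs. Controls should nearly always have two. The deletion-only stock will show whether the marker remains easy to see in that background, and I will check doubtful cells with Nomarski optics, as in any cell count.

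Third, I will calculate survival as HSNs found divided by twice the number of animals. Because two cells from one worm are not independent, my statistical comparison will use the proportion of animals with at least one HSN. Fisher's exact test will compare the egl-1 strain with the double mutant, and I will repeat the count on independently grown batches.

Last, I will score egg retention in siblings. If the double mutant has more HSNs and lays better, I will report that the deletion suppresses HSN loss. If it lays better with no more HSNs, I will suspect that it bypasses the need for them.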